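The compound PIR3.5 is supposed to measure how many leukaemia cells a related kinase inhibitor kills through side effects. In some lines, I read, it outkills the inhibitor, for reasons unknown. Subtracting it would erase any real effect, as can happen with any control that shares the treatment's outcome.

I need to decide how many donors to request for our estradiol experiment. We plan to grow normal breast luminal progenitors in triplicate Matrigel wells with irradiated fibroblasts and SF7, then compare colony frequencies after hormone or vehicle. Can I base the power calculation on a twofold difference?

That calculation assumes a quiet baseline, but mine includes helper cells that could close the gap. Like PIR3.5, my control may be active, leaving me underpowered and reporting no effect. Fibroblasts can boost progenitor frequency themselves, probably the reason estradiol's twofold gain can shrink to roughly 13%.

I'll budget instead for 50,000 progenitors per well, enough to persist feeder-free. Given the mixed results elsewhere, I'll pilot input, vehicle and estradiol frequencies, then set donor numbers from that effect and its scatter. I also need spare gels for PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps day seven. PGR ordinarily rises, but flat PGR and TFF1 alone won't be an exclusion criterion.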